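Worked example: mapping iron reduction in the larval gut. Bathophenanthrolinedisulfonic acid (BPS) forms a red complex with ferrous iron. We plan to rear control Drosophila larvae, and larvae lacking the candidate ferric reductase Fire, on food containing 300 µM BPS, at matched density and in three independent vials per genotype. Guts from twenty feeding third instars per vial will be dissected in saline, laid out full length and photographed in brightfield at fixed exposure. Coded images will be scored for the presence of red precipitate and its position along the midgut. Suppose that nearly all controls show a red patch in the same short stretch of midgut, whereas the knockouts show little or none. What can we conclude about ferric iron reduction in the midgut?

A red deposit requires ferrous iron to form, BPS to bind it, and the complex to accumulate visibly. These events need not happen in the same place. The ferrous BPS complex is stable, highly charged and normally water soluble, so it can travel with the gut contents. Food crosses the larval gut in roughly an hour, leaving ample opportunity for complex formed upstream to move before dissection.

The appearance of a precipitate therefore implies some additional local condition. The midgut has sharply different compartments, including a short, strongly acidic middle region between neutral or alkaline stretches. Acidity could make proteins positively charged and favour their aggregation with the anionic complex, while water removal could concentrate it. Acid also solubilises ferric iron, which could favour reduction locally. A narrow zone of reduction and widespread reduction followed by local trapping would both produce the same patch in nearly every control. Reproducibility cannot distinguish them, and neither can the knockout, since removing an upstream source also removes a downstream deposit.

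A second possibility is that the colour comes from ferrous iron already in the food. Its near absence in knockouts eating the same food argues against this as the main source. That explanation would require a large loss of feeding or of the trapping conditions in the mutants, which is less likely than loss of reductase activity and can be checked with a food dye and a pH indicator.

The result supports Fire being needed for most of the ferric reduction detected by this assay, but the patch shows only where the product accumulates. It does not establish that reduction is confined to that stretch, or even occurs there. Feeding preformed ferrous BPS to knockouts would test whether the patch forms by trapping alone. Locating the activity requires assaying opened, rinsed midgut segments separately with ferric iron and BPS at a common pH, alongside mapping Fire expression.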